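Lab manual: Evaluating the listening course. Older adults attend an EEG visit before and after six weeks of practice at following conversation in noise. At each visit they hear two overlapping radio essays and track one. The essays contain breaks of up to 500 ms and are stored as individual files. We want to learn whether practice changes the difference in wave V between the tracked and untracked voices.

Blank the EEG during both speakers' long breaks before estimating any brainstem waveform. Breaks elicit attention-sensitive cortical activity that deconvolution spreads under wave V, so a cortical training benefit could look subcortical.

1. Use identical essays in both roles at both visits, with order counterbalanced, because even one speaker's essays evoke unequal responses.
2. Filter causally (30–2000 Hz, first-order Butterworth), epoch, and fix clock drift for accurate latencies.
3. Write zeros wherever either file has over 490 ms of silence. Keeping sample positions and sharing the mask treats both voices alike. Track the percentage lost, as large losses can lower peaks.
4. Evaluate `IFFT[Σ b·conj(X)·Y / mean(|X|²)]` over trials for each role and visit. X denotes the spectrum of summed model auditory nerve rates, Y that of the blanked EEG, and b inverse EEG variance, normalized to total one. Add the model's delay.
5. View long negative lags with and without blanking at each visit, since this approach has little validation and may behave differently in older listeners. Require matching baselines before comparing the 4–9 ms peaks.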